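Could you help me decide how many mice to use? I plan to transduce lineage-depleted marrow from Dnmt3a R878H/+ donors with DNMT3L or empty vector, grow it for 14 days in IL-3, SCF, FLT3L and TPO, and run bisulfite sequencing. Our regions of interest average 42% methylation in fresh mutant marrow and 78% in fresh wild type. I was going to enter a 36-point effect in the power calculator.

Enter 18 points for now. A 36-point effect assumes that your empty-vector cells will still be at 42% on day 14. R878H/+ cells keep some DNMT3A activity and partly remethylate without treatment, probably because cytokine culture keeps the enzyme abundant.

1. Keep the regions you defined in fresh marrow, and score them in every arm.
2. Run a full 14-day empty-vector pilot. The fraction corrected by culture is f = (pilot − 42)/36.
3. Until then, assume f is 0.25 to 0.5, which puts the control, C, at 51–60%. This range is only a planning guess, and the drift itself rests on few replicates.
4. Power for the higher control. DNMT3L should bring the cells to roughly wild type, so the largest likely effect is 78 − 60 = 18 points. At the same variance, you need about 1/(1 − f)² times as many donors, here four times.
5. Include wild-type DNMT3A as a positive control.

When the data arrive, report DNMT3L's contribution as (treated − C)/(78 − C), using the measured day-14 control.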